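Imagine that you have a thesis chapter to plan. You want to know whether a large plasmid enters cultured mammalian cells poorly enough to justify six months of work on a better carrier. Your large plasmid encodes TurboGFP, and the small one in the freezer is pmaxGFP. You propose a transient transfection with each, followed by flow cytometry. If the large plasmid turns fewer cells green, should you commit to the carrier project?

The usual move is to call the green percentage "delivery efficiency" and act on it, but a cytometer set up this way does not measure DNA entry. It counts cells that are brighter than background, and faint expressers go uncounted. In transiently transfected mammalian cells, simply exchanging the kit's GFP for TurboGFP lowers both the brightness and the percentage scored positive. The kit protein probably gives more detected signal per cell and so carries more cells across the line. You could spend six months improving delivery that was already adequate.

What should you do? Give the large plasmid the very same reporter insert as the small one. Transfect them on the same day, along with a nonfluorescent plasmid to define background. After 48 hours, measure how many intact cells are positive and how bright those positives are.

A deficit that survives this swap deserves attention, and your first suspects are the promoter and intron, which can make a roughly twofold difference to both readings. So schedule the reporter swap first, and hold the carrier project until you have a gap that reporter, promoter and intron do not explain.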